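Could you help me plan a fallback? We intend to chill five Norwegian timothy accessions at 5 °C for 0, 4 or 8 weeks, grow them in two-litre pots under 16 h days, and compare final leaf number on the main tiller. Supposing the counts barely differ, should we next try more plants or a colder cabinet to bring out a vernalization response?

Both options keep the same readout, one that comes from winter cereals and represents flowering at one remove. If anything besides the event of interest can cap such a measure, treatments may look alike however well they work or are replicated.

In timothy, even non-flowering plants can finish with few leaves, possibly because growth stalls or shifts to side tillers. Your unchilled controls could therefore match the chilled plants, and you would keep adjusting a treatment that might already be effective.

Timothy's leaf number often stays flat when cold greatly hastens heading or is essential for it. Record such a result as undetermined, and change the measurement. Extend chilling to include 12 and 15 weeks, then follow heading dates and the proportion heading for about 100 days at 15–20 °C. Score tillers as vegetative, elongating or generative, dissecting doubtful apices. Keep your 16 h days and report them with each classification, because northern types that require cold at 16 h can flower without it at 20 h.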